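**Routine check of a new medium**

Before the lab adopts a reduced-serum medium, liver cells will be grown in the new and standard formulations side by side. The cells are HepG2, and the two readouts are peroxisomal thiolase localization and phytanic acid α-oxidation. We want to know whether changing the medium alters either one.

Thiolase import and α-oxidation both require the receptor PEX7. IHH cells can lack it despite normal catalase staining, but HepG2 performs both functions. Its potentially scarce plasmalogens matter for ether lipid work, which isn't planned here.

1. Seed both media equally, so that density doesn't confound the comparison.
2. Stain thiolase with catalase, which marks the peroxisomes.
3. Measure phytanic acid oxidation, subtracting cell-free blanks to remove background and normalizing to protein to allow for growth.

Go ahead with HepG2, and adopt the medium if both readouts stay within your usual range.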